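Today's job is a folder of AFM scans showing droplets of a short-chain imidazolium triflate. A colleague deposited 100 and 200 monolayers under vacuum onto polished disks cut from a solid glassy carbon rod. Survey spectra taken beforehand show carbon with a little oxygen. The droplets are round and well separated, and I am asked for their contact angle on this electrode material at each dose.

These droplets form as condensed liquid gathers, and their shapes reflect whatever lies beneath them. On thin evaporated carbon, that can change during dosing, because the liquid may lift the coating and reach the support. Earlier XPS would then prove too little, and I would need to check the coating again.

These disks, though, came from a solid rod, so there is no foreign support to expose. I will use both doses, measure each droplet's height H and base radius a, and report θ = 2 arctan(H/a), with its spread, for glassy carbon.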